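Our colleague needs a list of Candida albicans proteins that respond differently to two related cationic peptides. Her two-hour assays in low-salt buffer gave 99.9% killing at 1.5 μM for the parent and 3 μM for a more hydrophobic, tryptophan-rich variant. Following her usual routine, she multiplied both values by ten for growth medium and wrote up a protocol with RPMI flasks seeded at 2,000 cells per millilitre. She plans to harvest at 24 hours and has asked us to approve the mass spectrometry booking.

The booking should wait, because this design risks comparing growing cells with dead or arrested ones. The protein list would then reflect unequal injury and say little about how the peptides differ.

The weak step is the shared multiplier. A salt-sensitive parent can need some thirty times its buffer killing concentration to inhibit growth in RPMI. A salt-tolerant variant may need no increase, since sparse cells, longer exposure and a less demanding endpoint offset its small salt penalty. Her 30 μM could therefore leave nothing to harvest, and the right dose may be below 3 μM.

She should test each peptide in twofold steps from about 0.4 to 100 μM under the flask conditions, find the concentration that cuts XTT reduction by 90%, and start at one quarter to one half of it. A dilution plate should accompany the flasks. Samples should go forward only if growth is substantial but reduced and most cells exclude a membrane-impermeant dye. These fractions are unvalidated starting points for proteomics, which makes that check necessary.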